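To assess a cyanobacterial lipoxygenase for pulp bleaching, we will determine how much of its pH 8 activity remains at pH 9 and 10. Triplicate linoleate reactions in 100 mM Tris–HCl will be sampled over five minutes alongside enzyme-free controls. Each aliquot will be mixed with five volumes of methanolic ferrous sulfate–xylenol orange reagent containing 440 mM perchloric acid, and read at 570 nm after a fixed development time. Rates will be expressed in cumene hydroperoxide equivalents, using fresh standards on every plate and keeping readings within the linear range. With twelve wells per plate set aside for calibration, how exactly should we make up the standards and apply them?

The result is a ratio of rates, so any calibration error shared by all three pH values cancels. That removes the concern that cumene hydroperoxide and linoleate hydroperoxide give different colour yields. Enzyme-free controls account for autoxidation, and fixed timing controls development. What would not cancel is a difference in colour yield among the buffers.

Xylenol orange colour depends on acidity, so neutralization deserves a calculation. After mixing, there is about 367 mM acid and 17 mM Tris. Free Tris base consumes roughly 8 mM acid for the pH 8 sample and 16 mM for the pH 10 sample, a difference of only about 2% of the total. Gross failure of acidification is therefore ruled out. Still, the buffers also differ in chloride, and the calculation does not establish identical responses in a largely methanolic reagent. Calculation goes no further, and the rest comes from a small amount of experimental evidence. Colour yield rises markedly with the pH of the Tris sample despite the excess acid, roughly doubling between pH 8 and pH 10. The cause is unsettled, so the slopes have to be measured in the buffers actually used.

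None of the planned controls would expose this. Enzyme-free wells correct an offset, whereas this error multiplies the signal. Triplicates would agree, time courses would remain straight, and fresh standards in one buffer would give an excellent line on every plate. Retained activity at pH 10 could still be overstated about twofold.

The twelve wells should therefore hold three curves of four, made in the same batches of 100 mM Tris as the pH 8, 9 and 10 reactions. Each needs a zero and three evenly spaced cumene hydroperoxide concentrations from one stock, spanning the samples within the linear range. Mix each with five volumes of the same reagent and develop it for the same time as the samples.

Fit the lines separately. Subtract the matching enzyme-free absorbance from each sample, divide by that buffer's slope, and obtain initial rates from the resulting concentrations. Only then express the pH 9 and 10 rates as percentages of the pH 8 rate.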